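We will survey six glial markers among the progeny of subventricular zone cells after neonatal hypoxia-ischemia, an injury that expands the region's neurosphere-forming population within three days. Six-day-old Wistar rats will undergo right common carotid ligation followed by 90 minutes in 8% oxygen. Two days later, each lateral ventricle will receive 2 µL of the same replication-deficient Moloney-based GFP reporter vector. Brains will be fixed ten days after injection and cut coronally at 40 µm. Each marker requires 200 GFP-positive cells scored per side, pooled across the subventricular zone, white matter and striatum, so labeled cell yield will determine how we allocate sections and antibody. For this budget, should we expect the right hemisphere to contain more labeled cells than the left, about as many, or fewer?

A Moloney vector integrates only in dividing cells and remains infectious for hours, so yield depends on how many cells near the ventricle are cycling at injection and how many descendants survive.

Does the neurosphere result measure either quantity? It counts rare cells able to grow when removed from the brain and supplied with growth factors. It does not count all the cells dividing in place on day two, or show how their progeny fare in damaged white matter and striatum. Ischemia on the right could reduce both, while the left, with its carotid intact, is largely spared. There is thus no secure basis for expecting a surplus on the right, although that alone does not establish a deficit.

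The direction is an observed property of this preparation and could not have been predicted from the protocol. With injection two days after neonatal injury, the injured hemisphere ends up with fewer labeled cells despite its expanding stem cell pool. This is thought to reflect early death of the progenitors that the vector mainly infects.

The right hemisphere should be expected to contain fewer labeled cells and should receive the larger share of sections and antibody. No general multiplier is dependable. A GFP count across the three pooled regions in a few sections from the first brains will show the yield on each side, and each marker should then be assigned enough sections to reach 200 cells at that yield.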